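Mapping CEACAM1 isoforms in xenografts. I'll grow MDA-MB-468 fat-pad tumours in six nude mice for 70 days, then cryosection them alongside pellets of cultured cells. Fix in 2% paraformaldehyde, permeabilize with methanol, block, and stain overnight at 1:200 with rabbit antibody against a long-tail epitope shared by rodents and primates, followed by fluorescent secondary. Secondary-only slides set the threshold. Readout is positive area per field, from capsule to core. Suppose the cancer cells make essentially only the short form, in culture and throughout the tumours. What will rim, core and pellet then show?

The epitope is shared by rodents and primates, so the antibody will see mouse CEACAM1-L as well as human. After 70 days, a xenograft contains plenty of mouse tissue. Nude mice lack mature T cells but retain neutrophils, macrophages, B cells and NK cells, and the long form can be expressed by these and by the endothelium of growing vessels. Such cells tend to gather in the capsule and vascular margin. With essentially no long form in the cancer cells, they will supply nearly all the specific signal.

The rim should therefore show the most positive area, in vessel profiles and scattered or clustered infiltrating cells. The core will probably show less, although neutrophils around necrosis could produce bright patches. The pellet contains no host cells and should sit near background.

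That pattern would look as though the cancer cells switch to the long isoform in vivo, especially at the invasive edge, when they have not switched at all. Secondary-only slides cannot expose the mistake, because this is real binding by the primary antibody, and area per field does not identify the stained cells.

I'll co-stain with a human-specific marker and score long-tail signal only within human cells, using mouse CD45 and CD31 to identify the rest. RT-PCR across exon 7 with human-specific primers, on dissected rim and core, should then confirm that the short form dominates in both.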